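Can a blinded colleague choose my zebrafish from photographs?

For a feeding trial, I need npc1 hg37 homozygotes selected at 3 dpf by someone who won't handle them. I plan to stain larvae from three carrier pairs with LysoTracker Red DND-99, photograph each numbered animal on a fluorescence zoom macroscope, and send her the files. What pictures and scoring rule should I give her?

Send her pictures of the olfactory placodes taken after a 2-hour washout. In photographs taken straight after staining, mutants are only marginally brighter, so she would struggle. After the washout, their placodes remain strongly red and their siblings' don't, and nearly every larva chosen that way is a mutant.

Use 1:1000 dye for an hour in the dark, rinse three times, and start a 2-hour timer once they're in dye-free egg water. Then anesthetize, photograph each snout at one fixed exposure, and tell her to select those with bright placodes.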